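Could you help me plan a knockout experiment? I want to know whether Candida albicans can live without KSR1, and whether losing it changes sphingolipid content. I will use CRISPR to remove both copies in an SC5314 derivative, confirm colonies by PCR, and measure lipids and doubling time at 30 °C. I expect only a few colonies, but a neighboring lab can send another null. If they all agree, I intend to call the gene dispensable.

Compare the genomes with their parents before measuring anything. At this gene in this background, expect scarce nulls with loss of heterozygosity (LOH) across most of the chromosome, which your PCR will miss. Possibly only cells with LOH survive the deletion, or construction may create it through break repair or recombination. In either case, matching nulls would establish neither dispensability in your parent nor the cause of a lipid change.

1. Freeze the parent, and make control clones by the same CRISPR method, for example with an allele replacement. Take these without screening, since screening could bias the comparison.
2. Type the parent, the controls and all nulls at a few parental heterozygous positions near *KSR1* and out along each arm.
3. Sequence every strain you mean to use beside its immediate parent. Ask your neighbors for the parent of their null too.
4. Plot alternate reads / total reads at the parent's heterozygous positions. A stretch that goes from roughly 0.5 to 0 or 1 marks LOH. Zoom in on both sides of the gene to catch short stretches.
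5. For each 500-base window, compute 2 × mean window depth / median nuclear depth. Values near two indicate that the LOH is copy-neutral, and values near one along the chromosome indicate a lost homolog.

Use any null that stays heterozygous and has nothing else suspicious. Failing that, look at the controls. When they have LOH as well, try changing the method or screening more colonies. When only nulls have it, essentiality is unresolved, and the first thing to try is a conditional shut-off in a strain verified as heterozygous.

Meanwhile, sequenced single-allele deletions or partial-function alleles are workable for the lipid study, although they cannot show what complete loss does. Describe nulls with large LOH as viable in that changed background, and do not attribute their lipids or growth to *KSR1*.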